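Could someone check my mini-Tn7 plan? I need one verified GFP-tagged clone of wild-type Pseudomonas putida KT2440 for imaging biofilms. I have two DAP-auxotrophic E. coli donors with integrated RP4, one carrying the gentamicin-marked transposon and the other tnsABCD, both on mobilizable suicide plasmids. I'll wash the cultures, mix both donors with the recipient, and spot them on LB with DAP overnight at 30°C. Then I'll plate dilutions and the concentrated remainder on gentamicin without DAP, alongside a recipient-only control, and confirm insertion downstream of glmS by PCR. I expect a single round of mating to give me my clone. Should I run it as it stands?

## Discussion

I start with whether all the parts can reach one recipient. Both donors supply RP4 transfer functions and both plasmids are mobilizable, so no further helper is needed. A Pseudomonas cell must receive both plasmids, which lowers the frequency, but transient expression of tnsABCD is enough, and KT2440 has the usual attachment site downstream of glmS.

Could the recipient harm the donors? KT2440 has a type VI secretion system that can kill E. coli, so a dense spot may cost some transfer. Still, this strain is routinely engineered by conjugation, and only one clone is needed. Plating the concentrated remainder leaves a good margin for modest efficiency. Washing removes carried-over antibiotics, DAP supports the donors during mating, and 30°C suits the recipient.

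Then I consider what else might grow under selection. The recipient-only control reveals spontaneous resistance or inadequate gentamicin, but it lacks the resistant donor present on the real plates. That donor cannot sustain growth without DAP, however, so carryover should produce at most some background where the plating is heaviest. Ordinary streaking to single colonies deals with that. The suicide plasmids should not persist on their own, and a PCR across the chromosome and transposon junction distinguishes a true insertion from either a resistant mutant or leftover donor DNA.

As for the imaging, insertion at this site normally leaves glmS intact and has little effect on growth. The aim is a fluorescent strain to look at, so no subtle fitness comparison with the untagged parent is at stake.

I would run it as written. One round of mating is very likely to give the verified clone.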